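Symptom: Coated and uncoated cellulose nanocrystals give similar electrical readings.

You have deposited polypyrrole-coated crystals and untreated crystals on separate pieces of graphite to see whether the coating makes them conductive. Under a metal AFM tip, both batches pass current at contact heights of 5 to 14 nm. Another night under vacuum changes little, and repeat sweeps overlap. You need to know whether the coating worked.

Likely cause: Current may be leaking between tip and graphite. This can persist to about 20 nm, so being beyond tunnelling distance is no protection. Drying and repeatability do not exclude it.

Remedy: Locate the height at which your instrument separates known conductors from known insulators. Reports are mixed, with limits of only 2–6 nm on some setups, so do not borrow a value.

1. Mount silica and gold particles covering your sample's heights on graphite. Dry and measure them exactly as you do the crystals.
2. Subtract the substrate's z position from the tip's contact position for each sweep. Particle diameter can overstate this gap.
3. Plot dI/dV near zero bias against that height.
4. Accept crystal readings only above the height where silica reaches the noise and gold still conducts strongly.

If unresolved: Check for water or contamination if even tall silica passes current. If the crystals are too low, test a thicker, continuous piece as supporting evidence. Avoid loose heaps, whose poor contacts can hide conduction. Readings below the cutoff show neither success nor failure of the coating.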